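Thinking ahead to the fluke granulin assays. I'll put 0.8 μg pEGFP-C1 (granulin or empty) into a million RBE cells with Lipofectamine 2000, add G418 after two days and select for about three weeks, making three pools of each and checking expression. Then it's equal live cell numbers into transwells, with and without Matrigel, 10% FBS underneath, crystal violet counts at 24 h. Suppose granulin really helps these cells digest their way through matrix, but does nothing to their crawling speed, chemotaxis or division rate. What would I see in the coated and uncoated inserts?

If I imagine this giving a misleading result despite good expression, my first suspect is transfection damage, with one plasmid leaving sicker cells that cross the membrane less often. But both groups get the same treatment, acute toxicity is long over after three weeks, and pools average out integration effects. With equal live cells seeded, a false 1.5-fold difference would require about a third of one group to die or stall within 24 hours. That is unlikely, and it would also show in the uncoated inserts.

The step an expression check cannot see is whether the protein reaches the right place. Granulin is normally secreted, and pEGFP-C1 puts EGFP at the N-terminus, which can interfere with a signal peptide. Losing most of the active protein would flatten the difference, so I would check the insert design and blot conditioned medium. Your supposition, however, is that granulin does aid matrix digestion in these cells, and I take that to describe the protein as expressed.

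Given that, the two inserts separate the effects well. Bare pores require only crawling towards serum, whereas Matrigel adds a barrier that digestion helps to clear. Equal division rates mean that growth cannot create a difference.

I expect more stained cells under the Matrigel-coated inserts with granulin than with empty vector, and about equal counts under the uncoated inserts. Coated counts will probably be lower than uncoated counts in both groups, but the coated-to-uncoated ratio will be higher with granulin, indicating increased invasion with unchanged migration.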